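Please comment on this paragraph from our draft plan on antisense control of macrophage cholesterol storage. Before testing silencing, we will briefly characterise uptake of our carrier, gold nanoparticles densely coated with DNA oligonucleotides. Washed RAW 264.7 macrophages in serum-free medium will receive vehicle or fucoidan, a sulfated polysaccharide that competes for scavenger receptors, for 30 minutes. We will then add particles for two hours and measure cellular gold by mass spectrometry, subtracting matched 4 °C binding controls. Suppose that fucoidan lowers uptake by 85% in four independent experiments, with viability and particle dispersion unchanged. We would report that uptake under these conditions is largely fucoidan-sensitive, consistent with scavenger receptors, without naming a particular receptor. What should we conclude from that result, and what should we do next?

Let's see whether anything other than blocked uptake could produce that 85% drop. Fucoidan might injure the cells, or clump the particles and change the dose reaching them, but viability and dispersion are unchanged. It might coat the particles, though both it and the DNA shell are strongly negative, so competition at the cell surface is much more plausible. It could also rearrange a coat of serum proteins, except that these are washed cells in serum-free medium.

What about the measurement? Mass spectrometry counts gold on the cell as well as inside it, so we could be mistaking reduced binding for reduced entry. The matched 4 °C subtraction addresses that. Cold binding is an imperfect estimate of warm binding, but macrophages internalise actively over two hours, and I doubt the mismatch could manufacture so large an effect in four independent experiments.

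Then there is specificity. I know fucoidan binds several proteins and can alter macrophage signalling, so it cannot identify a receptor. That would undermine a claim about one particular scavenger receptor, but our wording says only that uptake is fucoidan-sensitive and consistent with the class. A receptor knockdown or a panel of competitors would be answering a question we haven't asked. Likewise, serum might change the route of entry, but we have already limited the statement to these conditions.

Could the result spoil the larger project? Scavenger receptors also take in modified lipoproteins, so the carrier might itself affect cholesterol loading. The ordinary non-targeting particle comparison in an antisense experiment accounts for that, and fucoidan won't be present there. Gold inside a cell also doesn't show that the oligonucleotide reaches its RNA, but the paragraph makes no such claim, and measuring silencing is the direct way to find out.

So I would conclude, with good confidence, that uptake under these conditions is largely fucoidan-sensitive and consistent with scavenger receptor involvement. Keep the paragraph as written and move on to the silencing experiment.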